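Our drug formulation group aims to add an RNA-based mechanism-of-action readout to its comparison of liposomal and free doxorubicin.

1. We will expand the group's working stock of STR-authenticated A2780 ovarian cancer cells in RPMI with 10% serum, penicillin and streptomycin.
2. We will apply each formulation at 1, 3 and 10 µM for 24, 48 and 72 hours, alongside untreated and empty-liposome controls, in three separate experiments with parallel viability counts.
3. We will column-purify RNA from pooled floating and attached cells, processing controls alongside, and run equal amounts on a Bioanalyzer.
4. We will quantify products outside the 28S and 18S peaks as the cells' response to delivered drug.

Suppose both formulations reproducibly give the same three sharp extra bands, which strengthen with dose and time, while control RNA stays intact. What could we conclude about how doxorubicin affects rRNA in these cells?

Three sharp bands that grow with dose and time look like specific rRNA cleavage, but a Bioanalyzer reports only size, so I have to ask where the RNA came from. Handling damage seems unlikely, since it tends to smear and the controls processed alongside stay intact. The lipid is also a poor explanation, because free drug gives the same pattern and empty liposomes do not.

Pooling floating and attached cells sensibly avoids losing the most affected ones, but it puts living, apoptotic and dead cells in one tube. At 1 to 10 µM for up to three days, I expect extensive killing of A2780. Apoptotic nucleases can cut 28S rRNA into discrete pieces, so stronger bands could simply mean more dying cells. Mitochondrial rRNAs might also become more visible if they outlast cytoplasmic ribosomes.

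The same reasoning applies to anything else living in the flask. The cells come from a shared working stock, and I see no mycoplasma test. STR profiling confirms only the human line's identity, while penicillin and streptomycin do not reliably suppress mycoplasma. These organisms stick to cells and would be extracted with them. Their 16S and 23S rRNAs run as sharp peaks below 18S and between 18S and 28S. As human RNA is lost, loading equal amounts would enrich whatever bacterial RNA persists, so peaks too faint to notice in controls could rise with dose and time under either formulation. That would readily explain two bands, with the third possibly a fragment from either source. Three experiments from one stock would all agree, and viability counts would track the bands in both cases.

I can't say that the stock is contaminated, and host cleavage remains quite plausible. I am sure, though, that this outline cannot distinguish them, so step 4 risks scoring another organism's intact RNA as a drug response.

I would conclude only that both formulations similarly change the profile of RNA recovered from the cultures. Before using this readout, I would test the stock for mycoplasma by PCR, replacing it if positive, and sequence the three bands from a pilot treatment. If they map to human 28S or 18S, we could report rRNA cleavage accompanying doxorubicin toxicity, though still not direct action on rRNA.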